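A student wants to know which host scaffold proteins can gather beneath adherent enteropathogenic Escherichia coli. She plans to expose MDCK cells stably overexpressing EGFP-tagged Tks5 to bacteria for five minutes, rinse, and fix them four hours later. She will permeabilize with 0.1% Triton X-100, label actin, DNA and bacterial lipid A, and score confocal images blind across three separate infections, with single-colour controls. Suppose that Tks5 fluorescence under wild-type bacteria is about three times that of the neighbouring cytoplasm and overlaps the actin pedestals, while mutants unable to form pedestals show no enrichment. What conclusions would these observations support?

The comparison to examine is pedestal against neighbouring cytoplasm, because they differ in shape and membrane content as well as in binding partners. The mutants don't cancel this difference, since they lack the protrusion too. Could any fluorescent protein look enriched there? Extra thickness can brighten projections, but within a confocal section a narrow pedestal should hold no more freely soluble protein than cytoplasm filling the same optical volume. Geometry is unlikely to give threefold enrichment, provided her reference region lies inside the cell. EGFP alone would be a useful confirmation.

Triton might also extract cytoplasmic protein more readily than pedestal protein, but fixation comes first, so that bias should be small. Overexpression could populate sites that native Tks5 rarely occupies, but her question is which proteins can gather there.

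The observations would therefore support recruitment of overexpressed, tagged Tks5 to EPEC actin pedestals in MDCK cells. If the mutants still adhere, they also show that attachment alone is insufficient and that recruitment depends on pedestal formation or the bacterial signalling behind it. They would not establish that endogenous Tks5 accumulates equally, binds a bacterial protein directly, or is needed to build pedestals.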